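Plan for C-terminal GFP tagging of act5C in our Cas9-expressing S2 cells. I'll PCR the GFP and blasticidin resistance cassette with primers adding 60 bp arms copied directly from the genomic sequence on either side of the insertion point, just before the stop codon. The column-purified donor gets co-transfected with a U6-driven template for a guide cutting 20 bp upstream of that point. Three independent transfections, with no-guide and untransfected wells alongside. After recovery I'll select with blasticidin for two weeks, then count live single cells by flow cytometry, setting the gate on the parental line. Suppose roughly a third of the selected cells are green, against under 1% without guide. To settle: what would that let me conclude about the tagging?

I'll start with where the guide's target ends up. A cut 20 bp before the insertion point puts the entire protospacer and PAM inside the 60 bp upstream arm, in either orientation. Because that arm is copied unchanged, Cas9 can cut both the donor and any correctly tagged allele.

Would that merely lower the yield? A perfect repair restores the target, so cutting can continue until an indel destroys it or the guide disappears. Cas9 is continuously present and the guide template probably lasts for days, so I'd expect substantial recutting with a guide this effective. Those indels fall about seven codons before GFP. Frameshifts give dark cells that can remain resistant, assuming the marker has its own promoter, while in-frame changes give green cells with an altered actin C-terminus. Cut donor can also be joined directly into the genomic break, producing fluorescence without homologous recombination.

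Does my comparison cancel any of this? The no-guide wells have neither a genomic break nor a cut donor, so they measure background from intact donor and miss these errors entirely. The parental gate handles autofluorescence, but a fusion missing a few residues looks just as green as a perfect one. Random promoter trapping worries me much less, since it would have to rise more than thirtyfold with guide, and leftover donor should be largely diluted after two weeks.

I could conclude that about a third of the selected cells express guide-dependent GFP, very probably fused in frame at act5C. I could not call that the precise tagging rate, because an appreciable share probably carries junction mutations. I'd reorder the upstream primer with silent PAM or seed changes, or use a guide whose target is split by the insertion, then sequence the upstream junction amplicon to measure how many tagged alleles are intact.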